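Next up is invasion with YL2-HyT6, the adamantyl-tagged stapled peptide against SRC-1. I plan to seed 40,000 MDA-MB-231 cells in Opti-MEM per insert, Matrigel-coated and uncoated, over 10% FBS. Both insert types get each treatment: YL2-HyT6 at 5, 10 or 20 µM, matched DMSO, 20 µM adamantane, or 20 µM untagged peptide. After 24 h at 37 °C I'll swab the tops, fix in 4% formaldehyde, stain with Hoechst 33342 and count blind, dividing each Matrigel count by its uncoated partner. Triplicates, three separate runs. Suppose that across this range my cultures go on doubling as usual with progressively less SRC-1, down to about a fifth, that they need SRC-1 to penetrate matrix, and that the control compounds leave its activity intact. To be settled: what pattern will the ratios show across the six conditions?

Fewer cells beneath the Matrigel could reflect killing by the peptide, but these cultures double normally across the dose range, so toxicity won't explain a drop. Dividing by the identically treated uncoated insert also largely cancels changes in cell number or general motility. The ratio therefore tracks matrix penetration, which needs SRC-1.

DMSO, adamantane and untagged peptide should give similar, high ratios, since all three leave SRC-1 active. YL2-HyT6 should lower the ratio progressively from 5 to 10 to 20 µM. The lowest ratio need not be a fifth of control, because invasion may not scale linearly with SRC-1, and the remaining protein may still support some penetration.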